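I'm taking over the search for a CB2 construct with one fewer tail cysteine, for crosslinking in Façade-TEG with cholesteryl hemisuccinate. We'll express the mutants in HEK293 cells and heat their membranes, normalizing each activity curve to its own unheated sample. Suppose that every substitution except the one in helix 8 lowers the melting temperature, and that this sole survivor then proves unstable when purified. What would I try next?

Unequal expression would be most people's first suspect for a misleading screen, but each curve is scaled to its own starting activity. What bothers me is that the rejects would have been judged only under conditions we won't use. The price of a mutation depends on what surrounds the protein, so a test in another setting can wrongly condemn as well as wrongly approve.

If the bilayer's favourite failed in micelles, I'd be tempted to assume that the rest were worse, and abandon the tail altogether. I might also assign the palmitate to whichever cysteine gave the biggest drop.

Neither inference holds for CB2. Its palmitoylated cysteine is the one in helix 8, whose replacement is silent in membranes and damaging in detergent, perhaps through loss of an anchor. A nearby replacement can cost around 8 °C in membranes and almost nothing after purification.

My next move would be to rescue the rejects, and I may as well include them from the start. I'll purify each functional one alongside wild type, with the same ligand and final detergent mixture, and follow activity loss at about 40 °C. I'll confirm the acylated position by tandem mass spectrometry of unreduced peptides, remembering that a missing signal doesn't prove absence. Then I'll keep that cysteine and choose on the purified results.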